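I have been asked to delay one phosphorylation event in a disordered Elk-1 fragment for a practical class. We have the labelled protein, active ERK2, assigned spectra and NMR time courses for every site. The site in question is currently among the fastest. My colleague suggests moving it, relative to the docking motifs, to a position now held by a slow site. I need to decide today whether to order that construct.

The kinase here is ERK2, acting on Elk-1. I would distrust repositioning with JNK1, where sites about 13 to 43 residues downstream of the D-motif are ordered mainly by serine versus threonine and by their flanks. In this pair, though, position relative to the docking motifs does govern rates, so my colleague's plan is sensible. I will order the construct and repeat the time course. Results vary between labs, so I will confirm the delay, following the other sites too because they compete for the kinase.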